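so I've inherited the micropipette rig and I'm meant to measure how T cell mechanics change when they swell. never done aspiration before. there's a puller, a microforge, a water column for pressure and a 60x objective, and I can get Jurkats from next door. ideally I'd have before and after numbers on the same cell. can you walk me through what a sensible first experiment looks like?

I'd measure cortical tension on one Jurkat before and after swelling, using the pressure that draws in a hemispherical cap. It's gentle enough to repeat. Spend the first day in normal medium until repeats agree within about 20%.

- Forge pipettes to 4 to 5 µm inner diameter. Coat them and the chamber with 1% BSA for 30 minutes to prevent sticking, and backfill without bubbles.
- Set zero where nearby debris stops drifting. One millimetre of water is about 10 Pa.
- Increase suction in 5 to 10 Pa steps, waiting 20 seconds each, until the tongue length equals the pipette radius. Expect tens of pascals, perhaps over 100.
- Calculate tension as P/[2(1/Rp − 1/Rc)], where P is suction and Rp and Rc are the pipette and cell radii.
- Holding the cell lightly, gently add an equal volume of one-third-strength medium to reach about 200 mOsm. Remove the same volume, since bath height shifts your zero.
- Remeasure tension and diameter at 2, 5 and 10 minutes, because Jurkats shrink back.

Aim for ten swollen cells and ten given normal medium, using a fresh chamber each time and excluding any that bleb. If you keep losing cells during addition, compare separate populations first. If they're too stiff to reach a hemisphere, compare tongue length at one fixed pressure.

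If they swell but tension stays flat, try about 140 and then 70 mOsm, since some cells buffer moderate dilution with little change in membrane tension. That doesn't hold everywhere, and your measurement also includes the cortex, so check the dose response in your Jurkats.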